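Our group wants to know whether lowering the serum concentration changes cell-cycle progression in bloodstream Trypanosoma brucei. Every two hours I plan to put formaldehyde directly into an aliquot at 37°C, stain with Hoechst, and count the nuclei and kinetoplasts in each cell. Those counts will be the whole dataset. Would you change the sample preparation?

I would keep it. Chilling, pelleting, resuspending and fixing on ice matters when antibodies must detect proteins beneath the VSG coat, some of which give no signal after warm fixation even with detergent. You are only staining DNA with Hoechst, so a lost antibody signal cannot alter your counts.

Give every aliquot the same fixation time, sample a normal-serum culture alongside, and score the slides blind. Proceed with direct fixation at 37°C throughout the time course.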